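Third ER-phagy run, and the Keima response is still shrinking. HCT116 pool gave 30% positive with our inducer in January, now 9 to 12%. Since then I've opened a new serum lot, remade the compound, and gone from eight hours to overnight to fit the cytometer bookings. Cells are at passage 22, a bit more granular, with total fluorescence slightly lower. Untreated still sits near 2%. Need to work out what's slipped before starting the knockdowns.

My best bet is the move to overnight. Acidic Keima normally accumulates with time, but prolonged treatment could stress or kill the best responders, which would fit the granularity. If the response is still falling under identical conditions, though, pool drift or silencing moves to the top.

1. I'll thaw an early vial now and compare untreated fluorescence and scatter with January's files, checking cytometer settings and bead QC too. Dimmer, grainier untreated cells would implicate the culture.

2. I'll test for mycoplasma and discard the culture if positive.

3. Once the thaw recovers, I'll run early and passage 22 cells at eight hours and overnight, with a viability dye and floaters included. Staggered dosing lets everything share one booking. Rescue at eight hours means timing, while rescue only in early cells means drift.

4. On the same plate, I'll compare old and new serum and compound at eight hours, using fresh powder if the old stock is gone. Torin 1 at 250 nM gives an independent positive control: if it works and my inducer doesn't, I suspect the stock. Bafilomycin at 100 nM sets the negative gate.

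If early cells are also dim, I'll re-sort or re-transduce. Knockdowns wait until I get near 30% twice, then I'll bank that pool, cap the passage number and reserve the serum lot.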